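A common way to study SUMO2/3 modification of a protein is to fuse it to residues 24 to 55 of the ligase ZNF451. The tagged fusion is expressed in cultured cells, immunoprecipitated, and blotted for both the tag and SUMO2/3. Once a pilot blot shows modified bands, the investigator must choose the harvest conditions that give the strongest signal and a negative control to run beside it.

A blot from cells routinely treated with MG132 may understate the modification. Although meant to protect conjugates, proteasome inhibition can reduce them, probably by trapping SUMO2/3 on other proteins and draining the free pool. Therefore, harvest without MG132. For the negative control, mutate both of the module's SUMO-interacting motifs, since single mutants can remain active in cells. Evidence for the drug effect is limited and laboratories report mixed results, so compare treated and untreated wells, dividing each SUMO2/3 signal by its tag signal. Adopt MG132 only if that ratio reproducibly rises.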